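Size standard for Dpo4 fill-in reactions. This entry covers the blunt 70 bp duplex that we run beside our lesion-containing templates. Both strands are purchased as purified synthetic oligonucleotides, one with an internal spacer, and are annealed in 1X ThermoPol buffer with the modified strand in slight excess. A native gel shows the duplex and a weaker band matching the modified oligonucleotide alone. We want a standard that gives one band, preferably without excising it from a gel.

The weaker band arises because the strand supplied in excess has no partner. Exonuclease I can be added directly to remove it. Leftover oligonucleotides call for a prior column when Dpo4 and dNTPs are present, since these can turn briefly paired strands into resistant dimers at 37 °C. This standard was made by annealing alone and has met neither.

1. Let the mixture cool fully and save an aliquot. Cooling completes annealing and protects the heat-sensitive enzyme.
2. Pipette in 0.5 µl of Thermolabile Exonuclease I for each 100 µl. The annealing buffer already provides magnesium.
3. Incubate for 4 minutes at 37 °C, which degrades single strands while sparing the duplex.
4. Leave the tube on ice as the block warms to 80 °C, then give it 1 minute there to stop the enzyme. Cool it slowly so that any melted duplex reanneals.
5. Clear the digest on a column suited to short DNA, using two washes and 10 mM Tris-HCl, pH 8.0, for elution.
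6. Run the product beside the saved aliquot on a native gel to confirm that only duplex remains.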